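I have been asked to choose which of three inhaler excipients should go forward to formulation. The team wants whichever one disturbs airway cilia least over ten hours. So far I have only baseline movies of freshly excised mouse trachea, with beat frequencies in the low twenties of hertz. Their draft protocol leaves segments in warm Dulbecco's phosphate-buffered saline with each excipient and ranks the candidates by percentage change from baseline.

My ranking needs a bath that keeps untreated cilia going, and theirs lacks glucose, so even harmless candidates would appear to slow beating. I will use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. That should last twelve hours without added calcium, magnesium or buffer. However, frequency will climb by about a third, so "unchanged from baseline" could mean inhibition. I will therefore rank against untreated segments from the same mouse at ten hours. The recipe has little validation, so I will first pilot it, checking flow, viability and pH.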